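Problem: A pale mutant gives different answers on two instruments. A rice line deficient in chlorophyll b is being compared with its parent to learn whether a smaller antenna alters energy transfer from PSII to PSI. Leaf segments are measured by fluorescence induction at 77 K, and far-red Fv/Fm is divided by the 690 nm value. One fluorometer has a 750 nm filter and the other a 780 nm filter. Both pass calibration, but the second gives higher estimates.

Measure the whole far-red Fv/Fm spectrum for each genotype, read PSI at its minimum, and correct for the PSII emission left there.

The likely cause is PSII's extended emission tail. It makes up more of the signal once the PSI band has fallen away, so a 780 nm channel reports extra variable fluorescence that resembles spillover. Fitting identical filters would only hide the error, because an antenna mutation can change the balance of the two emissions.

1. Pretreat both lines with weak far-red light for thirty minutes. State this in your report, since State 1 raises spillover relative to State 2.

2. Freeze fresh, comparable segments in replicate. Obtain the Fm emission spectrum, together with R = Fv/Fm at 690 nm and in 10 nm steps between 730 and 780 nm.

3. Locate the lowest R separately for each line. Ordinary leaves reach it around 750 nm, but this position is not established for antenna mutants.

4. Run a least-squares fit on the far-red points, using R(λ) = RI + γ(λ)(R690 − RI) and γ(λ) = (a + bλ)/Fm(λ). Here γ is the PSII fraction of Fm. The unknowns are the tail coefficients a and b, and RI, the Fv/Fm of uncontaminated PSI. Rerun with a mildly curved, falling tail to assess dependence on shape.

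5. Reject any solution that misses the trough, has RI at or above a measured R, or puts γ outside zero to R/R690. If you substituted a spectrum of isolated PSII particles, return to the smooth tail, because the shoulder can force RI impossibly high.

6. Compute the spillover fraction at each minimum as S = (R/R690 − γ)/(1 − γ). Tabulate S over γ = 0–0.20 beside it, and treat a genotype difference as unresolved if plausible changes in γ erase it.

If the fit keeps failing, question its assumptions. Emission at 690 nm must belong to PSII alone, neither photosystem's Fv/Fm may vary with wavelength, and intrinsic PSI emission must hold steady during induction.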